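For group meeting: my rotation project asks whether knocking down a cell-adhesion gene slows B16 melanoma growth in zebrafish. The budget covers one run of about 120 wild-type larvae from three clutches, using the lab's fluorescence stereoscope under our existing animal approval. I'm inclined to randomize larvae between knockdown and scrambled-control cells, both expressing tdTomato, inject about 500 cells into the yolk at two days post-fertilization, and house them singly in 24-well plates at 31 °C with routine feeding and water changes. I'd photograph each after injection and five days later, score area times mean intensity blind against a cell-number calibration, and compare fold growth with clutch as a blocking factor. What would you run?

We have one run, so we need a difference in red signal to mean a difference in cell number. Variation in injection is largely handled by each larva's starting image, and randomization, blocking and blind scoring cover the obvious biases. Fewer cells at the end would still not necessarily mean slower growth. These are mouse cells in a cool, foreign host, so do we know that the controls increase for all five days? A graft that doubled and then halved would score the same as one that never changed.

Reasoning raises that possibility, but it took an experiment to suggest, on limited evidence, that B16 burden in yolk can climb and then drop sharply around the third or fourth day after injection. Labs see different patterns, including flat or declining yolk grafts from cells that grow at other sites, so we can't assume that timing.

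Our larvae are housed singly, which makes it easy to check by imaging each one daily. Let's do that, and assign about fifteen per arm to the perivitelline space as a site comparison. If the control curve turns over, we analyze peak over starting signal and final over peak signal separately, blocking by clutch. If it doesn't, we use final over starting signal and state whether burden rose or fell.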